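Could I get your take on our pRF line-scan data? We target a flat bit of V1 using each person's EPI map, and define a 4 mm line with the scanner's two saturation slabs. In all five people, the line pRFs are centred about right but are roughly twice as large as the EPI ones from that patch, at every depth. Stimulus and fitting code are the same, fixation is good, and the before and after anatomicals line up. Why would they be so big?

Most likely, your line is much wider than 4 mm, because stock slabs have soft edges. Surrounding cortex then contributes its own visual field positions, broadening pRFs at every depth while roughly preserving their centres.

1. Image with the slabs and phase encoding on, measure the width, and compare summed signal inside and outside the gap. If distant signal survives, recalibrate saturation power, repeat the pulses, and favour nearby coils.
2. Even a clean line pools more cortex than an EPI voxel. Average your EPI time courses over the nominal line and refit, then repeat using the measured profile, tails included. If only the latter doubles the size, it's excess width or leakage. If both do, compare against pooled EPI.
3. If the line is broad, step the gap down, into overlap if your scanner needs it, but only while enough centre signal remains. Expect 6 to 9 mm. Reaching 4 mm takes thin, sharp custom bands inside thick outer ones.

If pooling doesn't explain it, refit with matched temporal sampling and filtering and a fitted HRF, since HRF mismatch can inflate sizes.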